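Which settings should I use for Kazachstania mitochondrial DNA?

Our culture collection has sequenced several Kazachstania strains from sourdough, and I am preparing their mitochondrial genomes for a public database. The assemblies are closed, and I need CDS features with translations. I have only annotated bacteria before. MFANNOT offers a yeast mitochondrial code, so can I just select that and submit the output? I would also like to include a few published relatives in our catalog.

Best answer: Use one table to locate the genes and make a separate decision about translation. With the yeast code, table 3, MFANNOT treats AUA as a possible start. That triplet is plentiful in AT-rich spacers but is not an established initiator in these organelles, so many of your CDS features would begin too early. Because the extra sequence is in frame, the records would still look complete.

1. Annotate with `-g 4`, the mold mitochondrial code, and keep those coordinates. This is the main fix. It creates no premature stops, since both tables share stop codons and read UGA as tryptophan.

2. Work out each species' real code with Codetta or from conserved alignment columns. Threonine at CUN points to table 3, and leucine points to table 4. Many yeasts reassign CUN while apparently keeping AUA as isoleucine, in which case consider a custom table. Be cautious about rare codons, where inference is weak.

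3. Extract the exons, join them in coding order, and translate with that code. You can keep MFANNOT's proteins only if the species really uses table 4. For a table 3 species, they are wrong at every CUN and AUA.

4. Correct the translation table in the files you submit, so that nobody regenerates the wrong proteins.

5. Check for AUG at the start of each core gene, and compare lengths and aligned N-termini with curated homologs. An overhang beginning at AUA before the conserved methionine is suspect, unless there is direct evidence for that start.

6. Look separately for truncations, readthroughs and faulty introns. Some Kazachstania have genuine +1 frameshifts, which you must annotate by hand under either table.

Put the published relatives through the same curation before adding them to your catalog, since their starts may have the same fault.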